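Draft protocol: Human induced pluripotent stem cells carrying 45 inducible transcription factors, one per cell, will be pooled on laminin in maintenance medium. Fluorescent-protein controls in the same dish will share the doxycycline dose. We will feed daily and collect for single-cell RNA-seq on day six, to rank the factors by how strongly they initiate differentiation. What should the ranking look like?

Comments: Doxycycline's own effects on expression are the obvious concern, but your controls receive the same exposure.

I would look instead at the long stretch between stimulus and readout. Populations that grow at different rates can erase or invert an early difference before anyone measures it. In blood cell cultures, low oxygen suppresses natural killer cells' interferon response at three days but appears to enhance it at seven, probably because the controls divide and lose output.

Here the undifferentiated cells are the ones likely to keep dividing. If responders slow down or die, your strongest factors could rank poorly or drop out. That happens in mouse embryonic stem cells in serum plus LIF, where potent factors alter the transcriptome within 12–24 hours and their cells then dwindle, so the first harvest belongs at about 24 hours. For human cells this is a suspicion, and the timing needs checking.

1. Induce a few known strong and weak factors separately.
2. Measure markers, cell counts and death at 12, 24, 48 and 72 hours. Selective loss should show as poorer net growth with the strong factors.
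3. Set the main harvest at the earliest clear response, provisionally 24 hours.
4. Use a later harvest for slower factors, keeping early hits even if they vanish.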